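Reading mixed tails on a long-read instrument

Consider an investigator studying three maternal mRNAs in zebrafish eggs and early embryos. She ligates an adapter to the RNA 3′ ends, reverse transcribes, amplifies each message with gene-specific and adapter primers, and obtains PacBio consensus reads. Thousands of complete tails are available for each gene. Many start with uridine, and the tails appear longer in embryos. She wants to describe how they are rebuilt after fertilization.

A table of bases by position cannot answer her question alone. Ligation-PCR amplicons can place uridine first in about half of tails when other methods find it in a few percent. The cause is unknown, and an accurate sequencer still reads only what the preparation recovered. Of the following steps, the third matters most.

1. Identify what the library selects. A reverse transcription primer ending in several thymidines favors A-ended RNA and undercounts U-only or terminally uridylated tails.

2. Extract the bases between UTR and adapter, checking the boundary against the genome so that leftover UTR is excluded. The uridine fraction at a position is its uridine count divided by the number of tails reaching it.

3. Prepare independent libraries from the same stages, including one without adapter-anchored, gene-specific PCR. Ribodepleted RNA-seq tests the first positions cheaply, as a few dozen junction reads per transcript will expose a gap this large. Direct RNA sequencing avoids amplification, although its scattered uridines may be homopolymer miscalls. Sanger clones check sequencing and processing but inherit the ligation and PCR biases.

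4. For each transcript, compare the presence, frequency and position of non-A bases separately, giving counts for every method. Methods can agree that mixed tails exist while disagreeing on everything else.

5. Interpret only shared features. If junction uridine is confirmed, inspect single reads for uridine followed by adenosine before proposing an order of addition. If it is unconfirmed, report it as a possibly technical amplicon finding and infer no mechanism.

Length is a separate question. Sequencing tends to underestimate it, but the direction of change between stages processed together can hold even when composition does not. Verify it on a gel.

The evidence for this discrepancy is thin, comes from short-read amplicons and provides no correction factor. Junction uridine can be real, so she must test it in her own material.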